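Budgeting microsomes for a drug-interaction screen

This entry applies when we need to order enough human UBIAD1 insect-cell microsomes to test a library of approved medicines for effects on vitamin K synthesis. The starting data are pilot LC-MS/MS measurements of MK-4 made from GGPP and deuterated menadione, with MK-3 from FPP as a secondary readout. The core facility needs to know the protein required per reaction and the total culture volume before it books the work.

The usual approach is to scale up from a pilot in magnesium-rich prenyltransferase buffer, but that can inflate the order. Added Mg²⁺ reduces microsomal MK-4 output, which is greatest with none, even though it improves FPP and GPP conversion up to 30 mM.

1. Rebuild the pilot in 100 mM Tris-HCl, pH 8.5, with 1 mM DTT, using 100 nM substrates and 5 µg protein per 1 mL. This supplies an unsupplemented baseline.
2. Give each donor its own 0, 0.1, 1, 10 and 30 mM MgCl₂ series for three hours at 37 °C, because one readout cannot choose the other's buffer.
3. Calculate the MK-4 loss as L = 1 − (rate with magnesium / baseline rate). If signal is proportional to protein, supplementing multiplies your requirement by 1/(1 − L).
4. Adopt each donor's best condition and find the protein amount that keeps inhibited samples quantifiable above mock background. Multiply by the reaction count, then divide by microsomal yield per litre to obtain culture volume.
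5. Retest magnesium and pH on delivery. Experience differs among labs, and purified or chelator-washed enzyme may benefit from magnesium even with GGPP.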